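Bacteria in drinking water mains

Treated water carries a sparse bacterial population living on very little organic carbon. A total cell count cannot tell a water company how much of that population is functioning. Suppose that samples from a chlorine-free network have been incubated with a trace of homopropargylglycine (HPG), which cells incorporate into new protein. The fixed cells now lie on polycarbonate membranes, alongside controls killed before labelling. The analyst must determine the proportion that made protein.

A starved cell incorporates little label, so its detection depends on efficient dye attachment and a dark background. Three preparation choices govern these.

The first is the dye. Picolyl azide binds the copper catalyst and can reveal about twice as many active cells as standard azide. Each wedge receives 300 µl of fresh click mixture containing 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes, in the dark at room temperature, followed by three water washes and drying.

The second is the order of work. Agarose applied before clicking approximately doubles background, possibly by retaining dye. Any embedding for CARD-FISH therefore comes afterwards.

The third is the viewing surface. Membranes are about three times brighter than glass, so the wedge is dried face down onto a thin coat of 3% gelatine on a slide and peeled away.

The active proportion is the number of cells showing both HPG and DAPI divided by all DAPI cells, using a cutoff that under 2% of killed cells exceed. These gains rest on little replication and should be checked on duplicate wedges, along with cell recovery.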